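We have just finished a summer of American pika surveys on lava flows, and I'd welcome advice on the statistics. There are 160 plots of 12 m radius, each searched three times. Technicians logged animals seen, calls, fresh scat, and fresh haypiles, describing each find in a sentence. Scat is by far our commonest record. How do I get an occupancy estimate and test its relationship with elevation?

Empty plots can produce pika records, because old scat looks fresh and neighbors' calls sound close. A few percent of error per sign accumulates over visits, tending to raise occupancy and flatten habitat effects. Keep the scat, though, since it is your most sensitive sign.

1. Grade every find from its description. Treat confident sightings, mucus-bound scat (stuck or stacked), and fresh scat accompanied by fresh hay as unambiguous. Other fresh scat, lone haypiles, and calls are ambiguous. Old sign and calls not clearly inside score zero.

2. Make binary visit histories for each sign and grade, s.

3. Fit z ~ Bernoulli(ψ), logit(ψ) = a + b·elevation, and y_s ~ Bernoulli(z·p_s + (1−z)·f_s) by MCMC. Here z is occupancy, p_s is true detection, and f_s is false detection.

4. In that model, hold f_s at zero for unambiguous records. This is the crucial part, because confirmed plots separate the two rates.

5. Run posterior predictive checks by sign, and compare with a pooled fit. Also refit without the scat-plus-hay rule, which rests on expert judgment.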